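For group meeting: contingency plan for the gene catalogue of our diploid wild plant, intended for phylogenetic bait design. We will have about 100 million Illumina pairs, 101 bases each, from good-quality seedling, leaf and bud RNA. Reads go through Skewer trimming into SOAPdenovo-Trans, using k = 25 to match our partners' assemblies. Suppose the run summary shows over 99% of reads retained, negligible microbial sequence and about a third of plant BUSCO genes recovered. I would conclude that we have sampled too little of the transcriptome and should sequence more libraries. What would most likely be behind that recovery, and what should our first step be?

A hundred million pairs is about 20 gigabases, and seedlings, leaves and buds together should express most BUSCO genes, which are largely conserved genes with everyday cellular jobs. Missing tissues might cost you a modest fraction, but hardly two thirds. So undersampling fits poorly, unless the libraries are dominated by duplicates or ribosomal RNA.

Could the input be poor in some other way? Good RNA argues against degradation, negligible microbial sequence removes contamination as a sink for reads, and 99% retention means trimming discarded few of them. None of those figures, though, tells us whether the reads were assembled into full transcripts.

Nor do they show that the reads are clean. A permissive trimmer would retain 99% while leaving poor bases behind, so I would be trusting the assembler to cope with them.

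Whether it can has been tested by experiment, and your figures alone would not reveal it. Trinity and Trans-ABySS generally cope. SOAPdenovo-Trans at k = 25 can lose about half of the conserved genes that it would recover after strict trimming. The evidence is narrow, but your set-up fits it, so I think overly light trimming is the likeliest cause and many missing genes have already been sequenced.

Go back to the raw pairs and correct them with Rcorrector. Run Trimmomatic in paired mode, clipping your library's adapters first and then applying SLIDINGWINDOW:4:15 and MINLEN:30. This cuts a read where mean quality across four bases falls below 15, and discards anything left shorter than 30 bases. Treat Q15 as a supported starting point, and do not loosen it just because a quarter of the reads go. You would still have around 75 million pairs.

Reassemble with the same program and k, then compare BUSCO recovery, complete reading frames and the fraction of reads mapping back. A rise in all three would implicate the cleaning. Decide on new libraries only after seeing what is still missing.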